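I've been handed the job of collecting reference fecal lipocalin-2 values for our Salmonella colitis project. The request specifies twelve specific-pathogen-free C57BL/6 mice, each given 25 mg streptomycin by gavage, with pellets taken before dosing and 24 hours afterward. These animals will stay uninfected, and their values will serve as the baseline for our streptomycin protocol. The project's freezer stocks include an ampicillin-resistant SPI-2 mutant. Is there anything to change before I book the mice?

Streptomycin is the routine pretreatment, and its weakness is that a SPI-2 mutant given afterward can colonize heavily while causing little day-one inflammation. In mice with a resident microbiota, lipocalin-2 then comes out about a hundredth of what it would be after ampicillin. If I needed early colitis from our resistant mutant, I would gavage 20 mg ampicillin 24 hours before infecting.

These twelve mice will never receive Salmonella, though. The gap between the drugs concerns the response to infection, and neither drug raises lipocalin-2 by itself at this time point. Low readings will be a true baseline. Changing antibiotics would only leave me with reference animals that no longer match the protocol they are meant to support.

I'll collect the first pellets, dose the mice, and sample again at 24 hours. I'll weigh the feces and report lipocalin-2 in ng/g, expecting low values relative to the working inflammation threshold of 200 ng/g. The request stands as written, and I'm going ahead with 25 mg streptomycin.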